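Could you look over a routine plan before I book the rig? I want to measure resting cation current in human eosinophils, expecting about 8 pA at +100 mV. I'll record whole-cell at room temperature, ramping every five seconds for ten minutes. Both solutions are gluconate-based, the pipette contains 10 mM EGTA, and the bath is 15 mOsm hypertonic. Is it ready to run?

Your solutions turn a competing current down, and your measurement assumes that it is gone. Things described as inactive often keep some activity, which a sensitive test will pick up. A light-sensing protein domain mutated to be "blind", for example, still responds to hours of blue light, probably through a second chemical route.

You are relying on hypertonicity to close swelling-activated anion channels, and on gluconate to give them nothing to carry. In neutrophils, both measures fall short: whole-cell dialysis opens the channels without swelling, and gluconate permeates about a sixth as well as chloride. I suspect that eosinophils do likewise, which would inflate your 8 pA.

With proton current suppressed (start with 100 µM free Zn²⁺, allowing for binding by gluconate), run pilots for the full ten minutes, watching for growing outward current, and see whether 100 µM NPPB suppresses it. If so, keep that blocker in the bath throughout, after testing it on your cation current in perforated patch. Finally, exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. With adequate block, outward current should not rise.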